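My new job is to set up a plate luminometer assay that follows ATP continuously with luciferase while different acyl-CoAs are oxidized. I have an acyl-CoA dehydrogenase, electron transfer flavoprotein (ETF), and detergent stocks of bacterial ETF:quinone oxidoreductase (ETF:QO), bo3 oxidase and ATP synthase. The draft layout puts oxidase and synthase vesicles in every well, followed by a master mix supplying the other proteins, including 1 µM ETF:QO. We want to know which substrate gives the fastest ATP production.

I need to move ETF:QO out of that master mix and into the reconstitution. It would bind the finished vesicles and deliver electrons, but from roughly 0.5 µM it can also undermine ATP synthesis, probably by letting protons through. I could mistake a dark plate for poor substrates. The NADH dehydrogenase NDH-2 can be dispensed at 1 µM, but that tolerance does not carry over.

I will start with 100 nm liposomes of DOPC, DOPG, DOPE and cardiolipin at 60:20:10:10 by weight, with 15 nmol ubiquinone-10 per mg, in 10 mM HEPES pH 7.8 and 50 mM KCl. A 400 µL portion at 10 mg/mL gets sodium cholate to 0.5% and 10 minutes on ice. Next come 200 µg synthase, 35 µg oxidase and 120 µg ETF:QO, in that order. I will top up to 500 µL, wait 15 minutes at 4 °C, run a cold desalting column, spin for an hour at 100,000 × g and resuspend in 200 µL.

Wells will run at 32 °C with luciferase reagents, 3 mg/mL lipid, 2 mM ADP, 10 mM phosphate and 12.5 mM magnesium chloride. After adding about 4 µM each of ETF and dehydrogenase, I will inject acyl-CoA to 5 mM, since yields are low. Labile substrates must be generated enzymatically in the well.

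Before screening, I want similar ATP output from NDH-2 and NADH in vesicles built with and without ETF:QO. I will titrate every late-added protein into that reaction, since the threshold comes from one system and may move with detergent load or lipids. Oxygen uptake will separately confirm electron flow. Each substrate gets a gramicidin well to subtract, with ATP standards to calibrate the light. Where no difference remains, I will measure dehydrogenase turnover on that substrate before remaking anything.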